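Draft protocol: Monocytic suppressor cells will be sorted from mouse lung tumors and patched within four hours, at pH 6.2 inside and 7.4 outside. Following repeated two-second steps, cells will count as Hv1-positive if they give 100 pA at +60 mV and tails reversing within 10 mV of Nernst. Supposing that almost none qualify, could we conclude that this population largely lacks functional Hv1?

Comments: Absence is being defined as failure to reach a preset mark. When that mark comes from strong examples, weaker real ones fail unexamined. The pocket-finding program FTMap does this to many known receptor pockets when given its soluble-protein cutoff, probably because other sites draw off its probes.

Here the marks suit cells with large currents. Monocytic cells often give under 100 pA at best, and leak shifts their apparent reversal toward zero. Few would be expected to qualify even if most had Hv1, so the conclusion would not follow.

Because their tails are unreliable and long steps appear poorly tolerated, replace both criteria as follows.

1. Hold at −80 mV and ramp from −60 to +150 mV over two seconds.
2. Subtract each sweep's leak line, fitted from −60 to −30 mV, and read near +145 mV.
3. Pass through bath pH 6.4, 6.2 and 5.7, then return, looking for reversible shrinkage and a rising threshold.
4. Finish with 200 µM ClGBI, which should remove roughly 75% of an Hv1 current.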